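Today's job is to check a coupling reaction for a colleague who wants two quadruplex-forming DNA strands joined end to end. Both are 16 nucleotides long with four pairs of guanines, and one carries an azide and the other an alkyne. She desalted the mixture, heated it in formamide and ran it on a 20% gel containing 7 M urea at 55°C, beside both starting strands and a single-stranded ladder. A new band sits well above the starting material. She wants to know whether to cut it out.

Before I call a slow band two strands, I should ask whether one strand could run there. That happens on cold native gels containing potassium, where two-tetrad quadruplexes stay folded and their loop arrangement changes their speed. One kind of chair even trails the unfolded strand, in the same zone as multimers.

This sample, though, was desalted, heated in formamide and run in hot urea. A two-tetrad fold will not survive that treatment, so there is no loop topology left to affect migration. Noncovalent pairs of these strands will have come apart too. Mobility here mainly reflects chain length, and I can read the gel in the ordinary way.

1. I will check that each starting strand gives one main band and that neither control lane contains the upper one.

2. I will plot the logarithm of ladder length against distance travelled, using the markers that bracket the new band, and interpolate its size.

3. I will compare that size with the expected 32 nucleotides. The linker and base composition can shift it a little, so I do not need an exact match. The starting strands will show how closely this material follows the ladder.

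4. If the band is about twice the starting length and appears only in the reaction lane, I will assign it as the coupled product. Any yield I estimate from staining will be rough, because strands of different lengths need not stain equally.

5. I will have her excise the band, crush and soak the slice, desalt the eluate and measure recovery at 260 nm. A small portion can go on a second denaturing gel to check purity.

Her question needs no weeks of cold equilibration, imino spectra or melting curves. Provided the size and controls agree, she can cut the band out this afternoon.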